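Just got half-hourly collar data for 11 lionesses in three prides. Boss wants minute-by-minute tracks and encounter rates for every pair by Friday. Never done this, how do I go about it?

You can produce both by Friday, but base the main encounter rates on the original fixes. A lioness can walk over a kilometre in half an hour, so minute-by-minute tracks are estimates. They can reveal missed meetings, but also separate companions and invent meetings between prides. Tell your boss that today.

1. Clean the data in R. Put times in UTC, project coordinates to UTM, and remove duplicates, impossible jumps and the first day after collaring. Check for collars that have stopped moving.

2. Match fixes taken within about two minutes of each other for all 55 pairs, using spatsoc or wildlifeDI. If schedules are offset, interpolate one animal to the other's fix times and flag those pairs as less certain.

3. Calculate the proportion of matched fixes within 200 m, which estimates time together. Repeat at 50, 100 and 500 m to see whether the pattern holds.

4. Count encounters by merging consecutive close fixes into one bout, starting a new one after more than an hour apart. Divide by the days both collars worked. Report this alongside time together, because constant companions may have very few separate encounters.

5. Make the tracks in ctmm, using ctmm.guess, ctmm.select and then predict at shared 60-second steps. Try one animal for one week first, then run the rest overnight. If fitting stalls, straight-line interpolation is adequate for display. Label either as estimated.

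6. Check the results. Pridemates should generally associate far more than other pairs, though prides do split into subgroups. Collapse modelled contacts to half-hour intervals and compare with the original fixes pair by pair. If pridemates lose contacts, trust the original fixes, since smoothing each animal separately can shift companions apart, though this should matter little at 200 m. Map each encounter between prides, as there should be few enough to inspect, and list those found only in the tracks as possible meetings.

On Friday, hand over the maps and a spreadsheet listing each pair's shared days, time together and encounters per week. State that brief meetings are missed, so zero means none detected. If those matter, ask whether the collars can be switched remotely to a spell of faster fixes.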